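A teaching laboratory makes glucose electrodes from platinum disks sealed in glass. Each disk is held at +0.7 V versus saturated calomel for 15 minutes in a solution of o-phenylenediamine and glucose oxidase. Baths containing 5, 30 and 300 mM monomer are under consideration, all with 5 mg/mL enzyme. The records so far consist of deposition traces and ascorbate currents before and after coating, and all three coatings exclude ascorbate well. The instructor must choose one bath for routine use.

Ascorbate currents show how well a film has sealed, but they cannot show how much active enzyme it holds. A few millimolar monomer makes a good barrier, whereas enzyme entrapment can require far more. Going from 300 mM to around 10 mM can leave only a few percent of the glucose sensitivity, despite the higher enzyme-to-monomer ratio. Deposition traces do not settle the choice either, since their decay rate does not even predict blocking.

Proceed as follows, with several disks per recipe.

1. Make 300 mM monomer, which is near saturation, the reference. Dilute only in steps, always measuring glucose response beside undiluted controls.
2. Seek savings in the enzyme first. At 300 mM monomer, 1 mg/mL can serve as well as 5 mg/mL.
3. Try distilled water without added electrolyte. Sealing takes minutes instead of seconds, but selectivity may improve.
4. Calibrate glucose toward saturation and fit the current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM. A low Jmax suggests little active enzyme, and a high KM suggests hindered substrate access.
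5. Divide each disk's glucose slope by its hydrogen peroxide slope. About 2% is a guide for a good sensor. A much lower ratio with a normal peroxide response points to the enzyme.
6. Divide coated by bare current at 1 mM ascorbate, expecting 0.1–0.3%. Test lower concentrations too, because the response is nonlinear and rankings can reverse.
7. Select the recipe with the lowest ratio of ascorbate current to glucose current, at 1 mM each or at the concentrations in the intended samples.

The evidence for the monomer effect is limited, and laboratories disagree, so use the undiluted controls to confirm its direction on your disks. The lowest adequate concentration and long-term stability remain unsettled.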